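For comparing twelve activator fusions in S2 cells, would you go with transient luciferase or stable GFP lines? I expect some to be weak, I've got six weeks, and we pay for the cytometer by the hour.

I'd go with transient dual luciferase. Its low background suits weak activators, it needs no cytometer, and you can finish three independent experiments within six weeks. Stable S2 pools take three to four weeks to select and carry variable numbers of plasmid copies, so they wouldn't necessarily give a cleaner comparison.

Assuming Gal4 fusions, express all twelve from the same actin 5C vector, with a 5xUAS firefly reporter on a minimal hsp70 promoter and a constitutive Renilla control driven by a fly promoter. Include the DNA-binding domain alone, a strong activator such as VP16, and reporter without effector. In triplicate, that's 45 wells, which fits one 96-well plate with room for blanks.

Start with about 50,000 to 100,000 cells per well and 100 ng total DNA, made up of 50 ng reporter, 10 ng effector, 5 ng Renilla and 35 ng empty vector. Effectene or FuGENE HD both work. Use one master mix for the shared plasmids and read at 48 hours in white plates, keeping the brightest samples away from the weakest. Divide firefly by Renilla, then express each result relative to the DNA-binding domain alone. Watch the raw Renilla too, since strong activators can shift it and distort the ratio.

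Allow two weeks for cloning, one for a pilot with 2, 10 and 40 ng effector, and two for repeats on separate days, leaving one spare. Run the full panel at two doses, because strong domains can plateau or squelch while weak ones need more. Blot for a shared tag from a larger well so that you don't mistake poor expression for weak activity. If the weak ones sit near baseline, try more UAS sites or a different core promoter, since fly activators can have marked promoter preferences.

Stable GFP is the better choice if you need single-cell distributions, sorting or activity on chromatin. In that case, start one reporter pool now and transfect your best few fusions into it later, which keeps the cytometer bill small.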